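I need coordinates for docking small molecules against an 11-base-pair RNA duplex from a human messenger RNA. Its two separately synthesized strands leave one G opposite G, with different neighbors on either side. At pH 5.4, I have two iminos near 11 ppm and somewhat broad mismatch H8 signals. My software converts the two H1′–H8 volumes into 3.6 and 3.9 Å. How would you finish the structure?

Delete those two distances first. Your guanines may be exchanging syn and anti positions, and the resulting broadening can make a 2.5 Å syn contact appear much longer.

1. Take a Hoogsteen pair as the provisional geometry. The anti base donates from its imino to O6 and from its amino group to N7. The syn imino faces solvent but may remain visible at your pH.
2. Resynthesize one strand with N1-methylguanosine at the mismatch. The methyl fits in the syn position and traps that orientation. Your unequal flanks may favor one arrangement, so ideally try each strand in turn.
3. Collect an aromatic ¹³C–¹H correlation spectrum. Syn moves C8 around 4 ppm downfield of helical anti guanines. Its H1′–H8 NOE should now rival cytosine H5–H6.
4. Overlay the modified and original imino spectra. The syn signal should drop out with little other change. Trapping has been established in only a few short duplexes, so distrust the analogue if many peaks move.
5. Build each orientation separately for docking. Permit trans α and γ with a C3′-endo sugar at the syn residue, and do not impose the short C1′–C1′ spacing of purine–pyrimidine Hoogsteen pairs.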